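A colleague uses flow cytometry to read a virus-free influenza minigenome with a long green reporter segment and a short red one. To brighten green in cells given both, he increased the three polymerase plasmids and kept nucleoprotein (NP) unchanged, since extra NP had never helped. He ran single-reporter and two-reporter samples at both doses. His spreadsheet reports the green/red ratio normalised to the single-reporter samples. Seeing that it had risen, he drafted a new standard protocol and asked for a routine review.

The spreadsheet does not yet show that green became brighter. Raising polymerase alone can depress expression, particularly from a long segment. If green falls in the single-reporter sample, the normalised ratio can rise while the two-reporter cells also grow dimmer. He should first reopen the files and compare green intensity in the two-reporter samples at the two doses.

The design also omits the most promising treatment, which is to raise polymerase and NP together. NP that was ample before may be inadequate beside more polymerase. The following steps would complete the work.

1. Prepare baseline, extra NP, extra polymerase and a proportional increase of all four plasmids, keeping total DNA constant.
2. Give each mix green alone, red alone and both reporters, in replicate. Include a third colour expressed independently of the viral polymerase.
3. Keep detector settings and compensation fixed, and gate on that third colour. Gating on red would select cells by a signal that responds to the treatment.
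4. Divide each mean reporter intensity by its matching baseline intensity to measure output.
5. Calculate R = (green together / red together) / (green alone / red alone) for each mix. Values below one favour red. Show all four intensities beside R, and flag it as unreliable when green approaches autofluorescence.
6. Adopt a mix only if green itself increases in the two-reporter samples. Quote the gain from those replicated intensities, since it cannot be inferred from R.

Dim samples with extra polymerase should stay in the analysis if the parallel baselines, replicates and third colour look sound.

The expected pattern comes from one luciferase system, and the proposed shortage of NP has not been demonstrated. His reporter lengths and starting proportions could give a different response. The completed comparison will show whether that is so, and the protocol should wait for it.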